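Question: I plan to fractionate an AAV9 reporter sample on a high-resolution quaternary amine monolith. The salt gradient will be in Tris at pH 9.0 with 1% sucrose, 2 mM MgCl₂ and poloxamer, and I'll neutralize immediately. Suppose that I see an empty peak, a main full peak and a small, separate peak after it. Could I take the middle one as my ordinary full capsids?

Best answer: You would be naming a fraction by where it elutes, which misleads when related forms emerge together and get counted as the desired one. That requires conditions that fail to part them.

AAV8 without magnesium is such a case. Full capsids with an exposed VP1 N-terminus, which survive CsCl banding and seem less potent, largely hide in the main peak. They move into a late peak at 10 mM MgCl₂, and 2 mM is unverified for that serotype.

You, however, have AAV9 on a high-resolution monolith, where 2 mM does resolve the late population. Your third peak would be that separation at work. So yes, read the trace in the usual way. Keep your buffer, pool the middle peak without the late one, and neutralize as planned.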